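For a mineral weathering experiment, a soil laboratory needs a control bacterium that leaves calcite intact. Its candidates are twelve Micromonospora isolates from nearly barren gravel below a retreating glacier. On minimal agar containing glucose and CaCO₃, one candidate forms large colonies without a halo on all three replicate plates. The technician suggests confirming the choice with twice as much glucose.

**1. Would more glucose confirm that this isolate leaves calcite intact?**

No. Sugar can supply acid, and it promotes clearing by cave Streptomyces on dilute nutrient agar, but on minimal agar it can mask most of the dissolvers among them. Large colonies and matching replicates cannot exclude such masking. Whether Micromonospora responds this way is uncertain and needs testing directly.

**2. What should the technician do next?**

The technician should take the sugar out. All twelve candidates go on minimal agar containing 2 g/l CaCO₃ and no added sugar, and on the same agar plus 5 g/l glucose, which catches sugar-dependent dissolvers. After four weeks at 28°C, growth and halos are scored separately against uninoculated plates. A halo appearing only without glucose indicates suppression.

**3. Which result would justify choosing a control?**

A suitable candidate grows on both media and clears neither. Even then, its record should read "no detectable dissolution on minimal CaCO₃ agar with or without glucose", because it could behave differently under the conditions of the weathering experiment.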